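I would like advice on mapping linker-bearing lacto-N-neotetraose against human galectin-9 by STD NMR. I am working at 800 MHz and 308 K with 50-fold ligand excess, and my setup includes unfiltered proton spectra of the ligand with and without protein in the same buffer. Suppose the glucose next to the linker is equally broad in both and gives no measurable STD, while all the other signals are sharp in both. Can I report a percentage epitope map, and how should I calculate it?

The telling detail is that the glucose is just as broad before galectin-9 goes in. The protein is not causing that width, and you can make your percentage map.

Percentages become misleading when adding protein selectively broadens part of a ligand. Human galectin-4 does that to the internal galactose of this same compound, which then gives no STD even at 50-fold excess. Normalizing what remains produces a tidy map that omits a residue probably involved in binding. In the spectra you describe, no signal changes in that way.

Proceed as follows.

1. Keep the overlay of your two unfiltered spectra with the analysis. Record that buffer, temperature and field match, and that the protein sample is at the STD ratio. This is your evidence that the other residues remain measurable.

2. Label the glucose as undetermined. Its width is not evidence of binding, and its missing STD is not evidence against contact. Give it no number, including zero.

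3. Acquire the on-resonance and off-resonance spectra with otherwise identical settings. For each sharp, resolved proton, calculate the fractional STD as (off-resonance intensity − on-resonance intensity) / off-resonance intensity.

4. Divide each fractional STD by the largest one and multiply by 100. State which proton serves as the reference.

5. Read these values in the normal way. High percentages indicate close contact, and a low percentage on a sharp signal indicates little contact.

6. Draw the values on the two galactoses and the N-acetylglucosamine. Leave the glucose uncoloured, and explain in the legend that its signals are already broad in the free ligand.

If you later add another galectin, give it its own overlay, since good behaviour in one family member does not carry over to the next. For galectin-9, report percentages for the three measurable residues and show the glucose as undetermined.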